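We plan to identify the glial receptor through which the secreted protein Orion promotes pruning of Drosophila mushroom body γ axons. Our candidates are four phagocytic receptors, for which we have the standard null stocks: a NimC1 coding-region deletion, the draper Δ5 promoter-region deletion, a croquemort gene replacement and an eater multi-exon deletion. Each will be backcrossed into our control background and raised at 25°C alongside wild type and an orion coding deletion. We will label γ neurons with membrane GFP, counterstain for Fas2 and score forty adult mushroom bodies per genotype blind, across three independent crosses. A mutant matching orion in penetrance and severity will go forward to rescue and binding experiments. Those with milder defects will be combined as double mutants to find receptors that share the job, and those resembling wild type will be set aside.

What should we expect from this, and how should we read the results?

Wild-type adults should have almost no larval γ branches left, while the orion deletion should retain conspicuous ones. The difficult result will be a receptor mutant that falls between them. The plan reads that as a shared job, but a single essential receptor whose allele retains some function would look the same.

That risk is uneven across the stocks. The NimC1, croquemort and eater alleles remove coding sequence, so residual function is less of a worry. Draper Δ5 is a promoter-region deletion, which may leave most of the coding sequence available to an alternative transcription start. It can behave as a null in one tissue and still yield useful protein in pupal glia. I do not know that it does, but Draper is the strongest candidate for glial engulfment, so an error there would be costly. Double mutants would not settle the matter, because losing a parallel pathway can worsen a partial loss of function too. You could spend months seeking a second receptor that does not exist.

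Background effects and scorer bias are adequately covered by backcrossing, independent crosses and blinding. Adult scoring could miss a temporary delay in clearance, but the orion defect persists, so this is the appropriate stage for finding its match. Membrane GFP with Fas2 should help separate retained γ axons from the adult α/β lobes. A general engulfment defect could mimic orion without any direct interaction, but the planned binding experiments address that.

Run the screen with a draper allele that disrupts the coding sequence of all isoforms, backcrossed like the others and scored beside Δ5. If it matches orion while Δ5 is milder, suspect residual function in Δ5 and take Draper to rescue and binding. If both are mild, the double mutants are justified, and only if the coding null looks wild type should Draper be set aside.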